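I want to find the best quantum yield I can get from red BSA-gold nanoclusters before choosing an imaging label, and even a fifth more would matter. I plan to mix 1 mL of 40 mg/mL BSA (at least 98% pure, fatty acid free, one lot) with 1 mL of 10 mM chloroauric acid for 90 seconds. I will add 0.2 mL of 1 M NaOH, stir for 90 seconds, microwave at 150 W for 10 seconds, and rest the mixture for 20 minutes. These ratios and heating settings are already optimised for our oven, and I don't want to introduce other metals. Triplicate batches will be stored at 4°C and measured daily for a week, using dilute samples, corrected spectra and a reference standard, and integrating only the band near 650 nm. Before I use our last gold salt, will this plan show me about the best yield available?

Your measurements should give a trustworthy yield for the clusters you make. Dilution limits inner-filter errors, corrected spectra deal with the detector's weaker red response, and integrating only the 650 nm band excludes the protein's blue fluorescence. A week of readings should catch the clusters maturing, or show that they are still brightening. With ratios and heating already optimised, I would not spend scarce gold revisiting those either.

But would three closely agreeing batches mean you had reached the best yield? All three use the same defatted albumin, so any limit imposed by that protein would be invisible. BSA is both your reducing agent and the shell around the emitter, and the yield depends on how much energy is lost through motion of that shell and contact with its surroundings. Albumin normally carries fatty acids in several hydrophobic pockets, where they alter its conformation and stabilise it against heat. Choosing a fatty acid free grade therefore selects a particular, more easily unfolded scaffold.

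Restoring fatty acid could give the clusters a tighter environment and brighter emission. Your strong alkali may erase some of that effect, and a more stable protein could also expose fewer of the groups that bind and reduce gold, so I cannot promise the direction. Still, these clusters lose most of their excitation without emitting. At a yield of, say, 6%, cutting the nonradiative rate by about 18% would give you your extra fifth. That is plausible enough to test while you still can, and each batch takes only about 4 mg of gold salt.

I would divide the gold between your present recipe and one using the same BSA lot preloaded with about five palmitate molecules per protein, in triplicate if supplies allow. Keep the reaction volume unchanged so that your microwave settings still apply, and check that the palmitate samples are clear, since scattering would distort their absorbance. Follow both sets for the week and take the brighter one, if the gap exceeds your batch variation.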